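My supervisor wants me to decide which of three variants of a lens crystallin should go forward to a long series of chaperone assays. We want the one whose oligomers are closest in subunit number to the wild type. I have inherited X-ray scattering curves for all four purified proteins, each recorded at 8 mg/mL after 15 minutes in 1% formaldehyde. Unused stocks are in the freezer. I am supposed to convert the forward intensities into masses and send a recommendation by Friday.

My ranking depends on whether those masses existed before fixation. Ten minutes in 1% formaldehyde can be enough to aggregate a purified protein, so my subunit counts could be too high. Identical handling won't necessarily cancel the error, because each variant might aggregate differently.

I therefore need curves from the untreated stocks first. Crystallins like these already form oligomers, so each needs its own reference. After subtracting matched buffers, I'll drop any inherited curve with added signal under roughly q = 0.5 nm⁻¹.

If we still need linked samples, I'll remake them using BS³, as 1-10 mM should have little effect on scattering over an hour. Cutting formaldehyde to 0.1% would buy me only around 20 minutes. I'll add fresh BS³ at 1 mM in HEPES, pH 7.4, sample on either side of 30 minutes, and quench in 25 mM Tris, pH 8. A denaturing gel will show the least treatment that suffices.

I can't assume those doses suit crystallins, so the new curves must also match their references before I recommend a variant.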